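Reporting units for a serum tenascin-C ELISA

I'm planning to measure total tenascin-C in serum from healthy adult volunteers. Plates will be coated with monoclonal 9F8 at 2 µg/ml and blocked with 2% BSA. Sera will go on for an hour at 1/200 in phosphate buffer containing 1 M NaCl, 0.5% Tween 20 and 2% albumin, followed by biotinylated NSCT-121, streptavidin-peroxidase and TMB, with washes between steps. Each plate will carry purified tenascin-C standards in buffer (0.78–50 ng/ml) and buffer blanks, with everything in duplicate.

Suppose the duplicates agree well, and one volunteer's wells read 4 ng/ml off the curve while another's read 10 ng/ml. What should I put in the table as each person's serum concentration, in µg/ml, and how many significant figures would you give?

The TMB colour measures peroxidase retained in the well, which should reflect tenascin-C captured by 9F8 and recognised by NSCT-121. Converting that colour to a serum concentration assumes that the protein behaves similarly in diluted serum and in the standards.

Serum proteins could hide some signal, since tenascin-C has binding partners such as fibronectin that might cover an epitope. At 1/200, however, serum contributes only about 0.35 mg/ml of protein to a diluent already containing 20 mg/ml albumin. Dilution favours dissociation of complexes, 1 M NaCl weakens electrostatic associations, and Tween reduces nonspecific sticking. Unbound serum components are also washed away before detection. To produce even a twofold error, a partner would have to keep half the tenascin-C undetectable under these conditions, despite each hexamer offering multiple copies of the epitopes. That is unlikely, and buffer standards are reasonable here, ideally prepared in the same diluent.

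Something else could also give colour, chiefly heterophilic antibodies bridging the two monoclonals, which buffer blanks would not reveal. A serum with no tenascin-C would nevertheless be expected to read near the blank, because such bridging is uncommon and usually slight at this dilution. Readings of 4 and 10 ng/ml are about five and thirteen times the lowest standard, comfortably within the curve, and nothing described suggests this interference.

The calculation is therefore just the dilution correction, provided the software has not already applied it: 4 ng/ml × 200 = 800 ng/ml, and 10 ng/ml × 200 = 2,000 ng/ml. The table should give 0.80 µg/ml and 2.0 µg/ml, assuming the unrounded readings are 4.0 and 10. Two significant figures are appropriate, since ELISA uncertainty of roughly 10% does not support a third, even with close duplicates. A footnote can state the dilution and the purified standard used.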